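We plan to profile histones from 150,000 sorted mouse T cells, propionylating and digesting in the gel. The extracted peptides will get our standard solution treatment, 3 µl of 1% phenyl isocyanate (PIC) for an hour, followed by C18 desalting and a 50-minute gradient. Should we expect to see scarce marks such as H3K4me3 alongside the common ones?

That depends on a recipe surviving a change in how the sample is prepared. Material recovered from a matrix can bring along substances that consume reagent, leaving too little for the target.

That explanation is untested for gels, but the shortfall is real: your conditions leave an appreciable share of gel-extracted peptides unlabeled. Expect common marks to appear with weakened peaks, while H3K4me3 may slip below detection despite being present.

Gel extracts call for five times the PIC and half again the time, and you shouldn't assume that waiting longer will do alone. Extract without formic acid and buffer the peptides at pH 8.5 in 10 µl. In a fume hood, freshly mix 5 µl of PIC with 95 µl of acetonitrile. Add 3 µl of this to each sample and incubate for 90 minutes at 37 °C.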